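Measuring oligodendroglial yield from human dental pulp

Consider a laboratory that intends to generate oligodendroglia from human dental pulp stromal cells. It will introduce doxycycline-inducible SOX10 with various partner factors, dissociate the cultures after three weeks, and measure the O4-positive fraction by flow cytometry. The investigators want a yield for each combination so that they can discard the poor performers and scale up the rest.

Before a stain is used to measure yield, it must be checked against incomplete conversion. In adult rat adipose stromal cells, Sox10 alone produces proliferating, O4-positive cells that remain flat and unbranched. Adding Olig2 and Zfp536 gives many small, branched cells positive for myelin-associated glycoprotein (MAG). Counting those cells is a workable score in the rat system, and dissociation for cytometry would destroy the shapes on which it depends.

Whether dental pulp behaves similarly is an open question. The markers, the schedule and even the three-factor combination may fail to transfer, so an imaging pilot should precede the screen.

First, prepare vector-only, SOX10-only and three-factor wells from the same pulp culture. The SOX10-only wells are essential, because they reveal how much staining arises without any partner.

Second, culture for six weeks with continuous doxycycline. A starting medium, taken from the rat system, is Neurobasal plus B27 with 1 μg/ml doxycycline, 20 ng/ml EGF, 20 ng/ml bFGF, 10 ng/ml PDGF-AA and 10 ng/ml d-biotin. Even rat cultures need at least three to four weeks before scoring, and they show only a few branched cells at that stage.

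Third, stain the attached cells for MAG and O4. Count small, branched, MAG-positive cells over equal areas, and note whether SOX10 alone turns on O4. If it does so in flat, unbranched cells, an O4 gate will overstate yield.

Fourth, examine where the branched, MAG-positive cells occur. If they are not largely restricted to the three-factor wells, discard no combination yet, because the fault could lie with either the marker or the conversion. Verify transduction, and extend the culture if every well is negative. Ranking by MBP and MOG qPCR against SOX10 alone is then worth trying.

If they are largely restricted to those wells, rank the combinations by MAG and shape, keep cytometry as support, and scale up the leaders that ensheathe axons in the presence of doxycycline.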